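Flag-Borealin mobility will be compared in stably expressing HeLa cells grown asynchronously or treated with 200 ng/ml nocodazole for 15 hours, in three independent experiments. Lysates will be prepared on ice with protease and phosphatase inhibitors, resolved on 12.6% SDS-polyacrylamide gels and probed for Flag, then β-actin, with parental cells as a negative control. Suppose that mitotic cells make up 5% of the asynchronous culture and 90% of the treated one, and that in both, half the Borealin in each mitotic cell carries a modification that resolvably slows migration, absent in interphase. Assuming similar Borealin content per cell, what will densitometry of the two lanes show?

Consider a HeLa cell entering mitosis in nocodazole. It cannot build a spindle, its kinetochores keep the checkpoint active, and cyclin B stays high. It may wait like this for minutes or for most of the 15 hours, with its mitotic kinases active and Borealin modified. Some long-arrested cells could slip into interphase or die, but your 90% mitotic figure and the stipulated half modification already describe the population after that wait.

At harvest, the cell is rounded and barely attached, so it could be poured away with the medium or washes. This could matter in either culture, since losing half the mitotic cells would roughly halve the asynchronous slow signal and lower the treated share from 45% to about 41%. Pooling floating and attached cells avoids that loss and is routine.

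Washing also removes nocodazole, which might let the cell leave mitosis and reverse the modification. However, it would need tens of minutes in warm medium to assemble a spindle and satisfy the checkpoint, and a few minutes in cold buffer allow neither. Once the cell is lysed, Borealin meets phosphatases, but the cold and inhibitors should preserve phosphorylation until SDS denatures them. It should therefore reach the gel much as it was in the cell.

Densitometry should show about 2.5% of Flag-Borealin in the slow band in the asynchronous lane (0.05 × 0.5) and about 45% in the nocodazole lane (0.90 × 0.5). The asynchronous sample will look like one fast band with a faint or undetectable upper band, while the treated sample will show a nearly even doublet. The slow form rises about 18-fold, although that ratio will be imprecise because its denominator is near background. The fast band falls from 97.5% to 55% of the total, summed Flag signal relative to actin stays similar, and parental cells should show neither band.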